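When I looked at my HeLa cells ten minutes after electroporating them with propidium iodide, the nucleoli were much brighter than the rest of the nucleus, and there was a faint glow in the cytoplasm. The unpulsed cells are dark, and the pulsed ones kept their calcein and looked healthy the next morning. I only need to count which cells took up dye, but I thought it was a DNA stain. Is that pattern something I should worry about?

No, that is the normal pattern for propidium iodide in a live, electroporated cell. PI binds RNA as well as DNA, which is why cell cycle protocols include RNase. Nucleoli are packed with ribosomal RNA and light up strongly, while cytoplasmic RNA gives the faint glow. Dark controls, retained calcein and healthy cells the next morning all point to reversible permeabilisation, so go ahead and count.

A few things will keep the numbers consistent:

- Outline cells in the calcein channel and measure mean PI intensity over each whole cell. Thresholding the PI image directly can count each nucleolus as a separate object.
- Set the cutoff using unpulsed cells given the same PI exposure, for example at their 99th percentile after background subtraction.
- Keep the dye concentration, camera settings and ten minute interval fixed, since the signal can keep rising until the membrane reseals.
- Score cells with both PI and calcein as successful uptake. Count any with an intensely red nucleus and no calcein separately as dead.

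Choose your exposure on the live, pulsed cells and let any dead ones saturate. Dead cells are usually far brighter, so autoexposure on them can make real positives disappear.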